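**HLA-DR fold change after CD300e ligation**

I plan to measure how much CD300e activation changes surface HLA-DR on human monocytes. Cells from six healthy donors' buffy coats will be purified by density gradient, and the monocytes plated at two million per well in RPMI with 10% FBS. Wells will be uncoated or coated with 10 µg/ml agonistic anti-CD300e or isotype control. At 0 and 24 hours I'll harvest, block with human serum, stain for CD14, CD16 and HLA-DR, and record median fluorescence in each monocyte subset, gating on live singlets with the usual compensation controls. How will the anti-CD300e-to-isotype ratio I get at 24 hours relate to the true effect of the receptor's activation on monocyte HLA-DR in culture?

Your ratio compares cells from the same donor after the same time on antibody-coated plastic. The HLA-DR changes caused by adherence, serum and Fc receptor engagement are therefore largely shared, and the uncoated wells will show how much the control coating contributes.

Gradient purification will leave some lymphocytes, which could be counted as monocytes or could influence them. Scatter and CD14 gating exclude nearly all of them, and a few percent of stray events would barely move a median. The exception is the small CD14-low, CD16-positive gate, which needs to be kept clear of NK cells. For an indirect effect, lymphocytes would have to release enough of a cytokine such as interferon-γ selectively in the anti-CD300e wells. They are equally represented in both arms, essentially lack this myeloid receptor and receive no added antigen, so they are unlikely to drive the difference within 24 hours.

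The populations you compare could also shift. CD14 and CD16 change with culture and activation, and CD300e ligation can improve survival and alter adhesion. Live gating removes the staining artefacts of dead cells, while selective death or incomplete harvesting would have to be both substantial and strongly related to HLA-DR to produce a large change in the median. With adherent cells properly recovered, I would expect that bias to be modest. Marker drift mainly means that the 24-hour subsets cannot be equated with those at time zero.

The ratio should be a reasonable estimate of both the direction and the approximate size of the effect of CD300e ligation on surface HLA-DR in viable cultured monocytes. Calculate it within each donor, harvest adherent and floating cells together, and report total monocytes alongside the subsets. A ratio below one means less HLA-DR than in control culture, and your time-zero value will show whether that represents an actual loss or a smaller rise.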